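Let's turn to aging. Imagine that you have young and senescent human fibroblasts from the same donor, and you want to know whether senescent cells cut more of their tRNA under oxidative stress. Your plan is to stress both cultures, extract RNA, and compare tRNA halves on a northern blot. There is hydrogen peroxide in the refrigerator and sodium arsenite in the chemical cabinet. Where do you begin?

Begin by comparing stressors in your own fibroblasts, because the bottle you pick can decide your answer. And order some menadione.

Here is why. In U2OS cells, two hours of peroxide gives few halves or none. Arsenite gives halves, but the antioxidant N-acetylcysteine, or NAC, doesn't reduce them. Menadione gives more, and NAC eliminates them. If fibroblasts behave that way, peroxide would leave you comparing two nearly empty lanes, and arsenite could give you an age difference that probably isn't about oxidation. Now, not every lab gets that pattern, and fibroblasts are a different cell type, so you have to find out.

Set up four treatments for each age: vehicle, 100 micromolar menadione, 500 micromolar arsenite and 1 millimolar peroxide. Run each for two hours, with and without 5 millimolar NAC. Those doses are borrowed from U2OS cells, so think of them as opening guesses.

Then add a ninth dish, with menadione plus an antioxidant that has no thiol. Trolox is one you could try. Why bother? Menadione reacts with thiols, so NAC might protect just by mopping up the drug. You get to say "oxidation-driven" only if that ninth dish loses its halves too. Don't use ascorbate, because with menadione it makes peroxide.

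Next, measure viability in every condition, since young and senescent cells may tolerate different doses. Load equal amounts of RNA, probe for the 5′ half of tRNA-Gly-GCC, and express it relative to the full-length band.

What if the cells die, or the pattern looks different? Then you vary dose and time, and let your own blot pick the stressor. But if both cultures stay viable and menadione gives halves that NAC removes, you have your treatment. Apply that same menadione exposure to both ages, and run the comparison in independent cultures.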